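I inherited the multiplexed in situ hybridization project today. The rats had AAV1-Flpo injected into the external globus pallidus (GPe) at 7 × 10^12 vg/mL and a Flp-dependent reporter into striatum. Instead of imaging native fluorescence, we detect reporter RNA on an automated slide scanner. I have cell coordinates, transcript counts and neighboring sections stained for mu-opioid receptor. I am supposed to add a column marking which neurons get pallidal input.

Reporter RNA tells me that Flpo arrived, but it doesn't tell me how. AAV1 could have crossed from GPe terminals or traveled up striatal axons. My instinct says the enormous striatal projection wins, yet this rat protocol seems to mark mostly postsynaptic cells. Labs disagree about that sort of selectivity, so I need my own evidence.

The coordinates can supply it. Pallidal boutons favor matrix about five to one, and cells projecting to GPe favor neither compartment. I'll request two references: 5% FluoroGold in GPe with at least four days' survival, and separately traced GPe axons with boutons positive for VGAT and negative for VGluT1 and VGluT2.

Then I'll outline striosomes, pair them with equal neighboring matrix areas inside the reporter's spread, and compute each rat's matrix share of labeled cells. A share like FluoroGold's points backward, while a strong lean toward the boutons points across the synapse. I also need a constitutive reporter in the same capsid to show that striosomes can be labeled. Even if everything passes, my column will say "putative recipient."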